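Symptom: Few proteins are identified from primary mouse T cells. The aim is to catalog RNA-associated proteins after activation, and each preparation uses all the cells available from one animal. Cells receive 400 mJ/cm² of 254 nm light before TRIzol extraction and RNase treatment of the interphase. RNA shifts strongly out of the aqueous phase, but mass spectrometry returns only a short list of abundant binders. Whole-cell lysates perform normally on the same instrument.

The strong RNA shift is the misleading detail. A handful of crosslinks can move a whole transcript, while UV probably leaves most of its proteins unattached. With so few cells, that loss limits the catalog. The main remedy is to replace UV with mild formaldehyde, which recovers much more protein.

1. Fix washed cells in 0.1% formaldehyde in PBS for 10 minutes at room temperature. Quench for 5 minutes with 125 mM glycine.
2. Lyse up to about 50 million cells in 1 mL TRIzol. Add 200 µL chloroform, centrifuge, and retain the interphase. Repeat for three separations in total.
3. Precipitate with methanol. Dissolve the pellet in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS, and heat for 20 minutes at 95 °C.
4. Cool, add 2 µg RNase A/T1, and incubate for two hours at 37 °C. Add another 2 µg and leave overnight.
5. Separate once more and precipitate the proteins released into the organic phase.

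Support for this dose comes from HEK293T cells and a small marker set, so test it on pooled T cells first. Blot equal fractions from formaldehyde, UV, uncrosslinked and no-RNase preparations to measure the improvement. Look for RNase-dependent hnRNP C and SRSF1, with histone H3 and actin excluded. Do not raise the dose on the assumption that purity will hold.

In the proteomic data, discard glycoproteins, which enter the interphase without RNA. Set the enrichment threshold where the true-positive rate minus the false-positive rate is greatest on reference lists. Filter gently against the uncrosslinked sample, because proteins with RNA recognition motifs can appear there too.

Treat the catalog as a list of RNA-associated candidates. Formaldehyde also captures indirect partners, so confirm important entries with UV before calling them direct binders.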